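Why might a correct repair fail to restore function? Consider a small RNA whose bases must pair with two sites to silence a messenger. A mutation aimed at one contact destroys both, so a compensating change at one site leaves silencing broken. In general, a rescue can fail because the original alteration reached further than intended.

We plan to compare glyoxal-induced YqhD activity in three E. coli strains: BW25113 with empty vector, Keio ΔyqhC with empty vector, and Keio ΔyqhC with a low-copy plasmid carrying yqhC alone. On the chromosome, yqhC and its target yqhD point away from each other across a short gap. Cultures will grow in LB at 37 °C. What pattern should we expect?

Again a single change falls where two functions lie together, so it may remove both while the repair returns one. The deletion corresponds to the RNA mutation, the plasmid to the compensating change, and yqhD to the forgotten site. Layout alone cannot prove an overlap, but this deletion is known to include the beginning of yqhD. Expect low activity with either plasmid. The drop would exaggerate the evidence for YqhC dependence, and the failed rescue would cast doubt on a sound construct.

Fortunately, these genes can be altered separately. Map the missing interval from the construction primers' homology arms, then make a fresh deletion within yqhC, retaining yqhD and its promoter. Confirm both junctions by sequencing, and repeat the comparison with a yqhD knockout added as the baseline. Activity that truly depends on YqhC should now return with the plasmid.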